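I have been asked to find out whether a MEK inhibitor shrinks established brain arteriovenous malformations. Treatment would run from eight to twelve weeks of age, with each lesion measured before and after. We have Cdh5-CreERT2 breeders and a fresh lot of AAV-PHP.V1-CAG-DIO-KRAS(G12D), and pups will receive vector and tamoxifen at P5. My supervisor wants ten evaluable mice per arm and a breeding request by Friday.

First I must set the vector dose from the lesion count I want, which means about 3×10⁷ genome copies (GC) per pup for roughly two lesions. Mean count is approximately dose/(1.6×10⁷ GC). I would instinctively have called 1×10⁹ GC low, but that is by the standards of widespread gene delivery. Here it means nearly 60 lesions and early deaths, so I would be testing the drug on whichever mice happened to survive.

That conversion rests on little evidence, and titres vary. I'll pilot our lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, checking whole-brain counts, spacing and survival to twelve weeks. Each pup gets 10 µL retro-orbitally under anaesthesia, with 100 µg subcutaneous tamoxifen in corn oil in the same session.

Some brains will have nothing to treat. With Poisson counts averaging 1.9, about 85% carry a lesion. Assuming 80% survival, I need 10/(0.80 × 0.85), or 15 Cre-positive pups per arm, plus a margin. I'll revise that after the pilot and randomise only mice with a confirmed lesion.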